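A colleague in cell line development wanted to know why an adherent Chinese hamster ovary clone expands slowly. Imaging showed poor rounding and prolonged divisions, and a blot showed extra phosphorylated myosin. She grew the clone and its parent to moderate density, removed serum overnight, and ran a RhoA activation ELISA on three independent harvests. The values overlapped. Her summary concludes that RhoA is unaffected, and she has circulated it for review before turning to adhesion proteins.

Repeat the assay with G2 and G1/S fractions beside an asynchronous culture, all in normal serum. The present result cannot exclude an increase just before division. When a share f of cells has k times the usual activity, a lysate reports roughly 1 + f(k − 1). Even a tripling in 5% of cells would yield just 1.1, and overnight starvation makes the G2 share smaller.

Start by testing the blocks on clone and parent, because hamster cells may need different conditions. Choose the briefest treatments that leave both healthy and similarly enriched by DNA staining. For G2, begin with the Cdk1 inhibitor RO-3306 at around 9 µM for 16–20 hours. For G1/S, apply 2 mM thymidine for 16–18 hours, release for 8–9 hours, and block again. Give the asynchronous dishes vehicle. Stagger the work so that all dishes are ready together, equally dense and short of confluence.

Have cold lysis buffer ready before touching the G2 dishes, and harvest the moment the block ends. Any wait could leave one line in mitosis and the other in G2. Nocodazole cannot stand in, because it collects cells that are already mitotic. Match protein concentrations, then calculate the clone-to-parent ratio separately for each condition, using three or more independent repeats.

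Verify the fractions with cyclin E for G1/S and cyclin B1 for G2. Phospho-histone H3 should be scarce in G2, and cleaved caspase 3 will expose dying cultures. Read total RhoA and the phosphorylated share of myosin light chain from the same material.

Should an excess emerge, see whether Y-27632 or 5 µM blebbistatin improves rounding, including in cells that were never arrested, to guard against a drug artifact. The G2 pattern is known from a single Rac1-deficient model, and this clone could differ elsewhere in the cycle. For now, the summary should claim only that no difference was detected in starved cultures.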